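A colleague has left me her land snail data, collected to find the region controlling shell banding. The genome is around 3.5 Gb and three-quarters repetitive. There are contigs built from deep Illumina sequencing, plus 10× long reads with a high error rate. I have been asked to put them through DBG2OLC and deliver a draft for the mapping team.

I will prune the contigs first: plot depth against length, find where long contigs gather, and keep only those exceeding 300 bp at roughly 0.5 to 1.5 times that depth. They anchor long-read overlaps, so collapsed repeats, errors and fragments can do harm. Even dropping most contigs can give a longer, more contiguous draft, because long reads still contain the discarded sequence. Snails can be heterozygous, so I will also try a lower floor. With little evidence on typical gains, I will check against an unpruned run.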